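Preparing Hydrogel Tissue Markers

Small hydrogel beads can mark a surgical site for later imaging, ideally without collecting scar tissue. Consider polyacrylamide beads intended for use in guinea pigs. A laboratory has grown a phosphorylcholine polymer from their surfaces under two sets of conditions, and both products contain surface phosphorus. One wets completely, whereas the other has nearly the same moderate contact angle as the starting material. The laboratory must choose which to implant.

The choice should rest on surface texture and chain length. Ranking by wettability favours long zwitterionic brushes, which can build up into uneven layers micrometres deep. Their roughness appears to outweigh their hydration, and the resulting capsule may be several times as thick as that on an untreated implant. A brush of about ten units leaves the surface smooth and can escape encapsulation, although a water drop scarcely registers it.

Measure RMS roughness on both products and on bare beads, using the same optical profiler settings and curvature correction. Select a product that carries phosphorus and has gained no roughness. Here that is probably the one whose wetting changed least.

To make it reproducibly, include soluble, sacrificial initiator during polymerization. Chain length approximates fractional conversion multiplied by the molar ratio of monomer to soluble initiator, so concentrations of 500 mM and 50 mM are suitable.

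This guidance has a narrow basis in mice and does not rule out thick coatings that are smooth. In another species, verify it by examining capsules around coated and bare beads.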